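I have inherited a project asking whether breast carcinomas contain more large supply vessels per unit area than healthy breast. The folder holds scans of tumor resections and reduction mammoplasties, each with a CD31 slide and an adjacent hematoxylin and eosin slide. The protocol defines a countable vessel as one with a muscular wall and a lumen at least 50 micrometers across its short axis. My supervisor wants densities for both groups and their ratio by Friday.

A normal-versus-carcinoma comparison makes me ask whether the stain finds vessels equally well on both sides. Capillaries in normal lobules can carry CD36 while showing no detectable CD31 or von Willebrand factor, whereas carcinoma vessels mostly show CD31 and lack CD36. If I were measuring total microvessel density, CD31 could shrink my normal baseline, and I would count validated vessels bearing either CD36 or CD31.

But my protocol requires a muscular wall and a 50-micrometer lumen. No lobular capillary would qualify, however it stained. Larger normal vessels are generally CD31-positive, just as tumor vessels are, so the existing slides suit the question. I will do a standard count.

1. I will code the scans and check the controls lacking primary antibody before fixing a positivity threshold.
2. I will outline the tissue to be scored, leaving out tears, folds and necrosis, and apply one rule for fat throughout. Large vessels are sparse, so I will survey the whole outline.
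3. I will find each CD31-lined lumen, measure its short axis and confirm its muscular wall on the adjacent slide.
4. I will count each qualifying profile once and divide by the outlined area, giving one density per patient.
5. I will divide mean carcinoma density by mean normal density and report that ratio with a confidence interval.

Reports on breast vessel markers do not all agree, so I should see for myself that these large vessels stain. While confirming walls, I can pick some qualifying vessels on the hematoxylin and eosin slides first, then look for their CD31 lining in both groups.

I see no reason to order CD36. I will label the result as the density of large muscular vessels, state the size cutoff, and begin outlining this afternoon.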